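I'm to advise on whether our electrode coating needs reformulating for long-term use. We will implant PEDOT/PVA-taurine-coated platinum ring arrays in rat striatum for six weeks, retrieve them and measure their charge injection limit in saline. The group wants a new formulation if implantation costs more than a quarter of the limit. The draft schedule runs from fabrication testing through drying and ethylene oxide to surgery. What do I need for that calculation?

Everything hangs on my denominator. The limit will already have fallen after drying and sterilisation, before any array meets a rat. Dividing by the fabrication value would count that loss against implantation, and could send us into reformulation for the wrong reason. Steady charge storage capacity wouldn't reassure me, because it misses this early fall.

I also can't borrow a correction factor, so I need readings from these very arrays before surgery. Once they're aerated, I'll give them 24 hours in buffered saline and test them aseptically. With charge-balanced biphasic pulses at 100 microseconds a phase, I'll locate the current giving −0.6 V against Ag/AgCl at the cathodic phase's end, net of access voltage. Multiplying by phase width and dividing by geometric area gives the limit, which I'll average per array.

Retrieved arrays will get identical saline and pulse settings. The fractional loss is then 1 − (retrieved limit ÷ sterilised, rehydrated limit). I'll add the missing session to the schedule and apply our one-quarter rule to that figure.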